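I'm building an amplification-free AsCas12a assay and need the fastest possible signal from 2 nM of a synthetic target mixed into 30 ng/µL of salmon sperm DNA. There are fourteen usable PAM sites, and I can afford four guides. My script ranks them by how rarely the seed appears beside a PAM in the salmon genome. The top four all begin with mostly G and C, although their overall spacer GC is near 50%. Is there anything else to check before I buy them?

Best answer: Yes, rerank them by seed composition. Your script counts places where the enzyme can stall, but the delay also depends on how long each stall lasts. Guides with equally frequent decoys can differ severalfold in slowdown. In an AT-rich genome, minimizing counts pushes you toward GC-rich seeds, whose partial hybrids probably persist longer.

Ignore whole-spacer GC and look at spacer positions one to eight, as written in the guide RNA. Put seeds with roughly five or more A or G bases first, and among these prefer low GC. Send pyrimidine-rich seeds to the bottom, especially if they are heavy in U. Keep your script for flagging abundant repeats.

Test the four you buy in triplicate, with and without 30 ng/µL salmon DNA. After subtracting no-target controls, measure the time to half of the plateau. The slowdown is r = half-time with background / half-time without. That ratio describes robustness, but for speed you should choose the shortest half-time with background.

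Don't skip the test. The pattern comes from few guides in random DNA, and it has exceptions.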